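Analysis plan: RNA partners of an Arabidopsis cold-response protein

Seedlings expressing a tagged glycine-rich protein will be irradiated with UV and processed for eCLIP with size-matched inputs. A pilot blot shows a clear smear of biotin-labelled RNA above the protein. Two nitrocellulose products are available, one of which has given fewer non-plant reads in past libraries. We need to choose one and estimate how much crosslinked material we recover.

The pilot smear may overstate recovery, because nitrocellulose can keep RNA that was never crosslinked. This is typically around a tenth of the signal and sometimes a fifth or more, although evidence is limited and plants may differ. The product with fewer foreign reads could retain more seedling RNA, so we will score contamination and retention separately.

The central comparison will use equal masses of irradiated and unirradiated seedlings. We will label the immunoprecipitated RNA with biotinylated cytidine and run both samples side by side for transfer to each product. Using one unsaturated exposure, we will measure the intended excision region and subtract local background. Unirradiated signal divided by irradiated signal approximates the UV-independent share.

Values above roughly 0.2 will prompt investigation. A weaker unirradiated lane on the other product implicates the membrane, whereas two faint lanes suggest poor crosslinking or recovery.

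Such background usually changes eCLIP profiles little. Before excluding a product, we will sequence from both and compare enrichment over input, significant peaks, and repetitive and abundant RNA families, taking replicate agreement as the benchmark.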